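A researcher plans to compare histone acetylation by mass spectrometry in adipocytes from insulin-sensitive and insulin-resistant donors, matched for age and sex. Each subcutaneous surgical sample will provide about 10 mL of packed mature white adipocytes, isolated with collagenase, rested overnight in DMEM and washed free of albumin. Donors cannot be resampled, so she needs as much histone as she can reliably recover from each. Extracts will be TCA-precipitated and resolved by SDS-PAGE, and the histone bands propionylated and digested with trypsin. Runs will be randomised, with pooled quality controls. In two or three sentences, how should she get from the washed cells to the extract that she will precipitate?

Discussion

Start with what 10 mL of these cells contains. A mature white adipocyte is a triglyceride droplet roughly 100 µm across, with a thin rim of cytoplasm and one flattened nucleus. At about half a nanolitre each, the sample holds at most some twenty million cells, implying histone on the order of 100 µg. Despite the generous volume, there is little to spare.

The usual route is to isolate nuclei and then extract them with acid. That assumes nuclei pellet cleanly after lysis, whereas these lie pressed against droplets that will release nearly 10 mL of fat. Nuclei caught in that floating layer would be discarded, and the loss could vary with cell size, which often differs with insulin resistance. Adding acid to whole cells instead lets histones dissolve into the aqueous phase without their nuclei having to sediment.

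Would skipping nuclear isolation leave too much contaminating protein? Probably not, because cytoplasm is scant, albumin has been washed away, and many other proteins precipitate in acid. The gel provides further purification, and comigrating proteins such as FABP4 yield peptides distinguishable by mass spectrometry. Deacetylation during handling also favours the direct route, since strong acid quickly stops enzymes that would remain active through nuclear washes.

The remaining risk is fat carried into the TCA step, where it would give a greasy pellet that is hard to recover. A second clarification should deal with this. Direct extraction is thus very likely the more dependable choice, although the exact yield will vary among donors.

She should homogenise the washed, intact cells directly in an equal volume of 0.4 M sulfuric acid, without isolating nuclei, and rotate the homogenate for about two hours at 4 °C. She should then centrifuge at about 16,000 g for ten minutes and withdraw the aqueous layer from between the fat cake and the pellet. After spinning that layer once more to remove residual lipid, she can take the clear extract into TCA precipitation.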